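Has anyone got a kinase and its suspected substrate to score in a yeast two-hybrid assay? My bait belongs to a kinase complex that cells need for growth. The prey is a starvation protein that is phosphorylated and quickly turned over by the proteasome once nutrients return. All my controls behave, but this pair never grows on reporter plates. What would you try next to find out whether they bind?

Best answer: The usual move is to inhibit the kinase so that the prey survives on nutrient agar, but that also suppresses the growth you are scoring. Gentler doses may leave destruction running.

Stop the proteasome instead. Supplement your plates with 75 µM MG-132, 0.5% DMSO and 0.003% SDS, keeping the SDS so that the drug gets inside. A normal reporter strain can grow on these in three days at 30°C. See whether your pair now outgrows its negative control. Evidence for the recipe is sparse, so blot for prey accumulation and validate any hit separately.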